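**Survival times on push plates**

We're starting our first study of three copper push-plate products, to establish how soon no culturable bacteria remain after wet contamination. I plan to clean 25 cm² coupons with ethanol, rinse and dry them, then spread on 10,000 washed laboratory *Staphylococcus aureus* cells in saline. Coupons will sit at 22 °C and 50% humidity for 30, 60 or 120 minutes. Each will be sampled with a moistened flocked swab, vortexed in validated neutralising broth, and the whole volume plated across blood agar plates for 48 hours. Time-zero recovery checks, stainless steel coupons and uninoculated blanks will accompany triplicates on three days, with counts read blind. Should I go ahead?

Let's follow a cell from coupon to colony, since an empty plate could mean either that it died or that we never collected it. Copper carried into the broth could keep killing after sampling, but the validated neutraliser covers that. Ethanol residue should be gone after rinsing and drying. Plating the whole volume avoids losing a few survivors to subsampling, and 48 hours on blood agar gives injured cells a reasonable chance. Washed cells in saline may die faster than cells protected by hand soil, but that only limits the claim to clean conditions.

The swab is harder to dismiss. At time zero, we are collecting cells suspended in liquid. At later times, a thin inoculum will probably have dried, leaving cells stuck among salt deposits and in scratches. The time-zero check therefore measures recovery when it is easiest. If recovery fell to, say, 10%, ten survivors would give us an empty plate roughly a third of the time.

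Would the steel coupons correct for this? Only if swabbing recovers a similar share of survivors from both metals, and nothing in our design tests that. Logic takes us no further, but the little experimental evidence available suggests that it does not. On steel, swabs and contact plates give similar counts. On copper, contact plates often give orders of magnitude more. The probable cause, still unproven, is less about sticking than injury: copper-damaged cells can recover when laid straight onto gel, yet die when rubbed and vortexed.

Our controls could therefore look excellent while the swabs declare clearance too early. Culturing a coupon after swabbing might miss those cells too.

I would add one arm, pressing hydrated Petrifilm onto separate, unswabbed 25 cm² coupons of each copper product and steel at every time point. We keep the two sets of counts apart and report no detectable survivors only when contact culture is negative as well.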